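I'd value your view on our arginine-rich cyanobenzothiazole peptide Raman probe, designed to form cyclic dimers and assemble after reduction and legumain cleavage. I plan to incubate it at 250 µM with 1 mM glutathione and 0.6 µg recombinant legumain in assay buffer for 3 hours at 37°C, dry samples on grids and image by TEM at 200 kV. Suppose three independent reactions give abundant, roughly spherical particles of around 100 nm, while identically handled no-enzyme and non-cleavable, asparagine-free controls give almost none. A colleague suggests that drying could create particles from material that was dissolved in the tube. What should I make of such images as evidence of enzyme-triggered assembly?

The asparagine-free control is what catches my eye, because it carries essentially the same peptide load, glutathione, salts and enzyme through the same drying. Evaporation can certainly leave particles from a 250 µM solution, but ordinary residue would cover those grids too, and they are nearly empty. Could the cleaved product alone stay dissolved until it dries? That would still require enzyme-dependent conversion, and these hydrophobic cyclic dimers are expected to stack in water at such concentrations. Drying may shrink or flatten the particles, so I'd quote 100 nm as a dried diameter. With three reactions agreeing, I'd take the images as good evidence that legumain cleavage triggers assembly.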